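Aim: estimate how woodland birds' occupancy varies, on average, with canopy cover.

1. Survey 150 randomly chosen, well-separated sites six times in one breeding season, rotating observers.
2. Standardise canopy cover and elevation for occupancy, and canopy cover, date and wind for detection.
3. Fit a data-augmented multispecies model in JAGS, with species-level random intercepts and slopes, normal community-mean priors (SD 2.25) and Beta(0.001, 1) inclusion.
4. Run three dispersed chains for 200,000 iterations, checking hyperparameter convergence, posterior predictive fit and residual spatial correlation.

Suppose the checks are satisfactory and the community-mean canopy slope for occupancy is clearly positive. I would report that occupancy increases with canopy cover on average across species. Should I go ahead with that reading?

Canopy can affect how easily birds are seen or heard, so a detection gradient could masquerade as an occupancy gradient. Here canopy appears in both parts of the model, and six visits to each of 150 sites supply the repeat observations needed to separate them. Date and wind are included, while rotating observers limits any link between skill and habitat. Movement during the season could blur occupancy into site use, but this is a modest concern for mostly territorial breeders.

The inclusion prior looks extreme because Beta(0.001, 1) puts much of its mass near zero. However, it approximates a scale prior on total richness and discourages implausibly large numbers of unseen species. It cannot exclude species that were detected. The never-detected species draw their slopes from the community distribution and contribute little information about its mean, so they are unlikely to manufacture a positive value. The augmentation ceiling would matter more if richness were the target. The normal priors are centred on zero as ordinarily specified, and an SD of 2.25 is broad for a standardised slope on the logit scale.

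Geography could also create a misleading pattern or excessive precision. Random, well-separated sites, adjustment for elevation and a satisfactory residual spatial check address that concern. Unmeasured habitat features may still track canopy, but the proposed statement describes an association and does not require canopy to be the cause. Likewise, some species may prefer open woodland, yet random slopes allow for this, and the claim concerns only the average.

None of these risks is strong enough to warrant a change. Given the satisfactory checks and clearly positive slope, it is reasonable to go ahead, with good confidence, and report that occupancy increases with canopy cover on average across species.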